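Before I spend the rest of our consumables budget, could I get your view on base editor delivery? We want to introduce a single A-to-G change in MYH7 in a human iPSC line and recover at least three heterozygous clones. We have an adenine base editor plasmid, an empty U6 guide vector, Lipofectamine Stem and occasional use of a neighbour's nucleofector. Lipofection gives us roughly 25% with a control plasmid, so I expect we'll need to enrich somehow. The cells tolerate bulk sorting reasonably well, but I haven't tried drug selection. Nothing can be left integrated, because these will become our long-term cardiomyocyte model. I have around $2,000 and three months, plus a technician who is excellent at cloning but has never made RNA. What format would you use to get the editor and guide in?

I'd buy editor mRNA and a chemically modified synthetic sgRNA, and use the neighbour's nucleofector. RNA avoids plasmid integration and often edits iPSCs well enough to skip enrichment. Allow roughly $800 to $1,100 for RNA and two guides, leaving the rest for nucleofection reagents and sequencing. Get quotes first, and check that an off-the-shelf editor suits your PAM, since custom mRNA could swallow the budget.

Start with 200,000 cells, 1 to 2 µg mRNA and 50 to 100 pmol guide per 20 µL reaction, using an established iPSC programme and ROCK inhibitor. Include a quarter dose of mRNA, because efficient editing can give mostly homozygotes. Sequence the pools after three or four days, then pick about 48 to 96 clones from one with 30 to 50% editing. Check neighbouring adenines, particularly with ABE8e.

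If suitable mRNA is unavailable, have your technician clone the guide, co-lipofect it with your editor and a little GFP plasmid, and bulk sort at 48 hours. That's cheaper, but you'll need to PCR-screen the clones for integration of each plasmid.

Design the guide and genotyping primers with the very similar MYH6 in mind. Subclone any doubtful heterozygotes, since mixed colonies look the same by Sanger, and karyotype the keepers alongside an unedited sibling clone.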